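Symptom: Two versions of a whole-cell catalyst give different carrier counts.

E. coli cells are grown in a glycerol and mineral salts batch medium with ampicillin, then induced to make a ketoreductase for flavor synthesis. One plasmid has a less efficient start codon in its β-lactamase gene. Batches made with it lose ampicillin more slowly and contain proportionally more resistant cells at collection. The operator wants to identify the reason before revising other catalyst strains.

Diagnosis: It is natural to connect the two observations and conclude that surviving ampicillin holds back cells without plasmid. However, both may be separate consequences of making less β-lactamase. In induced T7 cultures, a weakened marker can improve retention just as much when no antibiotic is supplied. Routine batches cannot reveal this, however many you examine, because all contain the drug.

What to do:

1. Prepare ampicillin-free batches of both strains next to the normal ones. Divide each into induced and uninduced portions. If resources are tight, protect this comparison before adding more routine replicates.

2. Withdraw cells at induction, every two or three hours, and overnight. Plasmid-free cells may eventually dominate both strains, concealing an earlier difference.

3. Score retention as R = colonies on selective agar / colonies on plain agar. The plates must kill the host and recover both kinds of carrier fully. Try 20 µg/mL ampicillin if 100 µg/mL harms the strain with the weaker marker.

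4. Compute G = R(new) − R(original) at matching times, once with ampicillin and once without. Comparable values of G exclude extended selection as the explanation. A G that drops toward zero without ampicillin indicates that selection contributes.

5. Follow the drug concentration until it crosses the host's minimum inhibitory concentration in this medium. Half-life extrapolation is unreliable for this purpose. A crossing before or soon after induction means that most enzyme production takes place unselected.

What to record: If G holds up without drug, write that the benefit is independent of selection and probably reflects the lighter burden of marker synthesis. Abundant ketoreductase does not make that burden negligible, although these counts do not demonstrate it directly.

Check each further strain individually. The benefit varies with the product, may be undetectable for an aggregating enzyme, and does not guarantee faster growth or more catalytic activity.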